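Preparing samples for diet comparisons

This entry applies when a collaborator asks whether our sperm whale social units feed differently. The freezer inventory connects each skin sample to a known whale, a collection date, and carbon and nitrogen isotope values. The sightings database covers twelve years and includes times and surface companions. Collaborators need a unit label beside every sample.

1. Draft units by linking whales identified within two hours of each other in two or more years. Do not export yet, because accumulated links can join families that fed apart, blurring dietary differences even where no single bridge stands out.

2. Compute 2x/(a+b) for unit mates in each well-sampled year, since pooling hides change. Here x is days sharing a coordinated cluster, within about 40 metres, and a and b are each whale's days identified.

3. Find subsets using eigenvector modularity on each yearly network. Scores above about 0.3 suggest subdivision. Flag absolute eigenvector values below 0.1, because those assignments are doubtful.

4. Count the subsets' days together and apart annually, because the trend decides the labels. A lasting rise from separation to near-constant company means keeping the original units and recording their merger date. Mere fluctuation means one unit with named modules.

5. Export pooled and split labels and request both analyses, because evidence is limited and no cutoff is validated. Mark sparse years, which can conceal subdivision.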